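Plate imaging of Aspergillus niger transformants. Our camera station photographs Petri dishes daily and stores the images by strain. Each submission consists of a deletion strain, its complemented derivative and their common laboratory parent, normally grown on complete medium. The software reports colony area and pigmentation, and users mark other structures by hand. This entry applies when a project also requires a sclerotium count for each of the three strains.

1. Pour dedicated malt extract agar containing 1% (v/v) Triton X-100. Uninduced parents make essentially no sclerotia, so routine images hide defects.
2. Do not substitute complete or minimal medium, because the detergent fails to induce there.
3. Spread 25–100 conidia per dish to obtain single-spore colonies, and incubate at 30°C.
4. On day 6, count sclerotia per well-separated colony, confirming them by stereomicroscope. Recheck on day 14 to catch delays.
5. Accept a zero only if the same-batch parent responded and the transformant grew adequately, since failed induction or detergent sensitivity can mimic a defect.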